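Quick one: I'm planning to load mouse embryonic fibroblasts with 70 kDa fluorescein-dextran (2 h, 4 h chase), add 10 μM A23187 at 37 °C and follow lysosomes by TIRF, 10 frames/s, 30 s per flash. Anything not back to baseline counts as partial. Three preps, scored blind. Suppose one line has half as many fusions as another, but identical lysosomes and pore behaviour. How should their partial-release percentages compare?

The partial-release percentage is calculated per fusion, so halving the number of fusions should halve both its numerator and its denominator. A difference would appear only if the frequency of events affected how each one was scored.

One possible route is contamination of a trace by neighbouring events. A second fusion, or dextran lingering beneath the cell, could hold a completely emptied site above baseline, more often in the busier line. As a rough illustration, 100 fusions over five minutes in a 1,000 µm² footprint give about a 1% chance of another landing within a given 1 µm² region during 30 seconds, against 0.5% at half the rate. Released 70 kDa dextran should also spread away within seconds, even allowing for hindered diffusion under the cell. A substantial bias would therefore need strong clustering or a much denser burst, which would be visible as overlapping flashes or rising local background.

Another concern is that fluorescein reports more than the amount of dextran present. It brightens when the acidic lumen is neutralised, and retained dye can dim through bleaching or reacidification after resealing. Some partial events could thus return to baseline and be scored as complete. This could shift the absolute percentage, but with identical lysosomes, pores and illumination, and the same 30-second window for every flash, it should shift both lines equally.

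The two lines should show about the same partial-release percentage. The line with half as many fusions will simply provide fewer events, requiring about twice as many cells for similar counting precision.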